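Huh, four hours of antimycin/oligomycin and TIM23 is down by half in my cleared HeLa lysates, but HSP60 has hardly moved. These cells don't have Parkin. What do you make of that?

My best bet is selective proteolysis of TIM23, which doesn't need Parkin. Depolarization activates OMA1 and changes YME1L activity, and TIM23 is a known YME1L substrate. Stable HSP60 argues against wholesale mitophagy.

Since these are cleared lysates, though, TIM23 could also have become insoluble. I'd first blot equivalent shares of supernatant and pellet beside cells lysed directly in SDS, warming the samples at 37°C. If total TIM23 is unchanged, you're losing it in the spin.

If the total really falls, knock down YME1L and OMA1 separately and look for rescue, using OPA1 cleavage to confirm OMA1 activation. Add TOM20 and another inner membrane protein such as COX4 to the blot. Should those fall too, test bafilomycin for a Parkin-independent lysosomal route.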